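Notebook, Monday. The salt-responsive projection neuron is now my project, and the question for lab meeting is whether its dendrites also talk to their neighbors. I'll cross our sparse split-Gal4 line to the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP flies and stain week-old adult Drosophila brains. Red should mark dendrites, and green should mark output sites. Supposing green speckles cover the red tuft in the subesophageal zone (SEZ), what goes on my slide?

I couldn't write "local output" yet. This stock turns the adult SEZ green with different taste projection neuron drivers, sparse ones included, whether the cells put dendrites or terminals there. My best guess is stray reporter expression, and repeating my cross wouldn't test that.

So I need a second cross, reporter to flies without Gal4. I'll stain several of those brains alongside mine, with equal reporter copy number and identical imaging settings. Leaving out the primary antibody wouldn't reveal unwanted GFP.

If the controls are speckled too, I'll keep only signal clearly beyond their range at the same spot. If they're dark, I still haven't shown output.

Either way, I'll next try a third-color membrane label, ideally in single-cell clones, and see whether the speckles track branches in single optical sections. Then I'll ask whether tagged Bruchpilot-short, a separate release-site marker with its own driverless control, marks those branches. I need both to agree.

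For now, my slide will give the main input and output regions and say "green staining near SEZ dendrites."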